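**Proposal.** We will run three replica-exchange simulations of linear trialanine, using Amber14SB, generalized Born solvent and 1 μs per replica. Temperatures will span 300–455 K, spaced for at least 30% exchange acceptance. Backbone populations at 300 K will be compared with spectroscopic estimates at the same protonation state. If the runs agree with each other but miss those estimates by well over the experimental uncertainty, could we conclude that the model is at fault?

**Review.** Poor exchange is the customary objection, but your temperature spacing covers it.

I paused over the reliance on repeats, which cannot reveal the influence of anything they hold constant. In brain imaging, resampling participants after one denoising run likewise hides how much the random seed matters. Simulations of small cyclic peptides can agree merely because ring closure forces adjacent ψ angles to turn together, creating a barrier that defeats every run.

Your peptide has no ring. Its few backbone angles can rotate separately, and its main conformations interconvert far faster than a microsecond. You may therefore attribute the discrepancy to the model, meaning force field and solvent together. Run the three simulations as proposed, and report their mean populations and spread beside the experimental values.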